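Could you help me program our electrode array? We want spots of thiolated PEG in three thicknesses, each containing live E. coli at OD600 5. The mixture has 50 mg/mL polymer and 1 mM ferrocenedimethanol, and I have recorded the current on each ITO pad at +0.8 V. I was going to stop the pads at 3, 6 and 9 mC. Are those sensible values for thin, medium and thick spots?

Raise the mediator to 5 mM first, or all three pads may end up nearly bare. Under about 2 mM, your cells probably intercept most of the oxidant, so later cutoffs buy charge with little added gel.

Keep +0.8 V and try 15, 60 and 120 s, expecting the middle spot to be near 60 µm. Rinse, measure the heights and plot them against charge. Because evidence for the threshold covers a single formulation, include 1 mM pads for comparison. Use duration to set height only where that plot clearly rises.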